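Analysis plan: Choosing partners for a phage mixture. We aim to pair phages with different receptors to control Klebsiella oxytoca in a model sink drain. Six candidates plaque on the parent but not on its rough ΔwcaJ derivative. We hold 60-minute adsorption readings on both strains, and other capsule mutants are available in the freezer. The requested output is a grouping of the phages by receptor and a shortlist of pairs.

Assign no phage to a capsule-independent group until its binding has been compared across capsule mutants whose remaining polysaccharide has been examined. Roughness shows only the loss of bulk capsule. A plaque-resistant ΔwcaJ strain may keep large polymer and capture most phage in an hour, although an equally rough mutant captures hardly any. Grouping from the existing readings could therefore pair two phages that both need capsule.

1. We will test the parent, ΔwcaJ and at least one other capsule mutant.
2. We will separate polysaccharide from about 10⁹ CFU of each by 12% SDS-PAGE and compare sizes after alcian blue staining.
3. We will sample at 10 and 60 minutes at matched densities, stopping the parent before progeny emerge. Percent adsorbed equals 100 × (1 − free titre / time-matched cell-free titre).

Phages that bind only those mutants retaining large polymer will be grouped as probably capsule-dependent. Those binding without detectable polymer become candidate partners, pending receptor tests. Because evidence for this effect is limited and mixed, we will check whether a capsule-specific depolymerase removes both polymer and binding.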